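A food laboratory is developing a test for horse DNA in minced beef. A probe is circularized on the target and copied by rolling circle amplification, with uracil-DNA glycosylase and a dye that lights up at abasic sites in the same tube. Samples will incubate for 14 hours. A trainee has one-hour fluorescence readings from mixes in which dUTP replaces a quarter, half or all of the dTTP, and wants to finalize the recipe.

**Question 1. Can the trainee choose the recipe from these readings?**

No, because the ranking can reverse long before 14 hours. Uracil-rich mixes supply labeling sites quickly and tend to lead for roughly 100 minutes, but mixes below about 2% dUTP tend to finish brighter. His readings stop too early, and all three mixes lie far above the likely optimum. Crowded dyes probably quench one another and destabilize the duplex in which they shine best, although this explanation is unproven.

**Question 2. What should he set up instead?**

He should fix the readout at 14 hours and take 1% as his first guess for f = dUTP/(dUTP + dTTP). He should then prepare 0, 0.5, 1, 2, 10 and 100%, holding dUTP plus dTTP at 1 mM. Reasonable starting conditions are 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.

He should also estimate the possible sites as f times the dUTP plus dTTP consumed. If the whole 1 mM is used, sites outnumber dye above 5%, so further uracil cannot add labels. That calculation is only a guide and does not locate the optimum.

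**Question 3. How should he pick the winner, and how far can he trust it?**

He should record all 14 hours, subtract the dUTP-free control and rank the final values. He should look for low-fraction curves that keep climbing while high-fraction curves flatten. If 0.5% wins, he should add lower fractions, and in any case he should replicate the winner and its neighbors.

The evidence for the reversal is narrow, so his own curves must establish its timing and size. A change of template, enzyme, dye or nucleotide concentration calls for a new titration. For a test lasting an hour or less, or one with limited synthesis such as short primer extension, he should favor high fractions.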